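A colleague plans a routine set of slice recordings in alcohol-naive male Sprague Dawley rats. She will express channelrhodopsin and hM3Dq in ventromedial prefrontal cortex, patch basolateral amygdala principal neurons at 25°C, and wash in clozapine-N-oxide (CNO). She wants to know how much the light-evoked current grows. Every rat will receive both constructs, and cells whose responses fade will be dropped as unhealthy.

The current recorded during CNO reflects the receptor's action, any action of the drug elsewhere, and any rundown over time. At this synapse, the treatment can leave currents roughly a third smaller, probably because hM3Dq reduces glutamate release. Her exclusion rule could therefore discard the real effect. Findings vary among laboratories, so she should establish the sign herself.

She should judge cell health independently of the drug response and add channelrhodopsin-only rats, interleaving their slices on the same schedule. In picrotoxin at −70 mV, she should evoke currents near 100 pA with two flashes 50 ms apart every 30 seconds. Five stable minutes provide the baseline, and the final five minutes in 10 μM CNO provide the drug value. The percentage change is 100 × (drug − baseline)/baseline. Should controls shift too, a vehicle-only run will separate rundown from off-target action.

I would approve the plan with those changes, with declining cells retained and the word "activation" reserved for growth seen only in hM3Dq slices.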